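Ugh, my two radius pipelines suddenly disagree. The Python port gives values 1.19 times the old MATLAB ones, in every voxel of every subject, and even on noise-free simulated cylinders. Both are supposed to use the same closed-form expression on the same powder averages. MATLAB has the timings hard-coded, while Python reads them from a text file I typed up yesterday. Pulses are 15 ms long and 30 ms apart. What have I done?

You probably have a factor of two in r⁴, since 1.19 is the fourth root of two.

- Check the prefactor first. The long-pulse expression is ln(S/S₀) = −(7/48)γ²G²δr⁴/D₀. Using 7/96 in Python gives exactly your discrepancy, as does doubling D₀.
- Then check that both codes use δ = 15 ms and Δ = 30 ms, onset to onset. Swapping them in your text file would make Python's radii smaller. However, with G supplied directly, MATLAB using 30 for δ would fit.

Print δ, Δ, G, D₀ and the prefactor just before the radius calculation in both. If they match, compare intermediate values for one simulated cylinder. Its known radius tells you which code is right, provided it is small enough for the approximation, say 2 µm.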